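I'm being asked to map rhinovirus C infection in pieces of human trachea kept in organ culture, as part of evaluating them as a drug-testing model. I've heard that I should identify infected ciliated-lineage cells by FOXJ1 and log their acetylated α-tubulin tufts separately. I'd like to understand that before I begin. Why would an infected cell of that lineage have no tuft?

The cause is unsettled: infection may displace apical tubulin, or some cells may be too immature for cilia. FOXJ1 covers both possibilities. In human tracheobronchial air-liquid interface cultures, the virus replicates mainly in FOXJ1-positive cells, only some tufted, though that rests on uncounted images and labs' results differ. For explants, I'll assume neither tuft loss nor persistence, and check both markers in infected cells beside mocks. Unless many tufted cells lack FOXJ1, which would require another marker, I'll assign lineage by FOXJ1 and log cilia separately.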